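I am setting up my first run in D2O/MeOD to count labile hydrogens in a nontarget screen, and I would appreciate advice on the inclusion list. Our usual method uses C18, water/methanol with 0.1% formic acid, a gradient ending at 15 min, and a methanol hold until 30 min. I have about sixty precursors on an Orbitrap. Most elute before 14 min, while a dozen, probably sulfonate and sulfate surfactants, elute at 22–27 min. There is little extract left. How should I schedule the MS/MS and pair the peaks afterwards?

Give your dozen late compounds a window from 13 min to beyond their normal retention times. Surfactants with a polar head and a long apolar tail that elute in the methanol hold can appear up to about 10 min earlier in D2O/MeOD. A narrow window at the usual time would open after they had passed, wasting your extract.

1. Label each target by its likely structure and by whether it elutes in the gradient or the hold.
2. Allow about ±0.4 min for the gradient peaks, which usually move little.
3. Use the wide window for every hold peak, both for acquisition and for pairing, because some will stay where they were. Look first at 15–18 min, where those that move tend to crowd into sharper peaks.
4. For n hydrogens on O, N or S, add (n+1) × 1.00628 to the normal positive ion for [M+D]⁺, or (n−1) × 1.00628 to the normal negative ion for [M−D]⁻. Isolate about 1 m/z. Watch for carbon-13 peaks, which sit just 0.0029 Da below one deuterium shift.
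5. Before using any extract, inject standards, including late surfactants, in both eluents. Plot deuterated against normal retention, and tighten the gradient and hold windows separately.
6. Accept a pair when accurate mass and fragments correspond and its homologues move consistently. Fragments can gain deuterium in the collision cell even if the precursor carries none.

Keep the inclusion list and record full scans too. Expect to lose about half the signal on average, and weak negative ions may disappear, although sharpened peaks can be taller. If a late compound seems absent, search the earlier full scans before lengthening the run.

Do not skip the standards. The evidence comes from one laboratory and column type, mainly for anionic surfactants, and the mechanism is unsettled. Arguments from pKa can even predict the wrong direction.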